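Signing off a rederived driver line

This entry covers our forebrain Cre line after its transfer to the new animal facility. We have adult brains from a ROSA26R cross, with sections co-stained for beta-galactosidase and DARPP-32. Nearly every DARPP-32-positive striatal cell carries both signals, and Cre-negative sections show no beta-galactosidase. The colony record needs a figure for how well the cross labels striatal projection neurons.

Most people would simply count the overlap, and that is correct here.

1. Sample matched striatal levels in several mice, because labeling can vary.
2. Divide double-positive cells by DARPP-32-positive cells, since that gives the labeled share.
3. Record the figure and sign off, because near-complete labeling leaves no blank population to explain.

Extra work applies when a conclusion depends on missing label, which can reflect poor recombination or neurons that ROSA26R misses. Reports of such misses vary between labs, so in those cases check Cre timing and efficiency, then compare a neuronal reporter.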